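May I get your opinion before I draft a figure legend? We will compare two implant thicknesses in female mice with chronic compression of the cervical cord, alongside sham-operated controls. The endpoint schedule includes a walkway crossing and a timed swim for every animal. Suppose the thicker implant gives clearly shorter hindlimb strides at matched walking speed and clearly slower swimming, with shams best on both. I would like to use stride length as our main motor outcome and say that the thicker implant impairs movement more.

Keep stride length as your main outcome and, with those results, make that claim. Gait misleads when it ranks groups differently from a test of performance. That happens in female mice after 12 weeks of neck cord compression, where Mir21 knockouts stride shorter than wild types but swim faster. Your schedule already contains the comparison that exposes such a reversal, and in the outcome you describe, both measures give the same order. Plot stride length by implant, show the swimming speeds beside it, and write the legend as planned.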